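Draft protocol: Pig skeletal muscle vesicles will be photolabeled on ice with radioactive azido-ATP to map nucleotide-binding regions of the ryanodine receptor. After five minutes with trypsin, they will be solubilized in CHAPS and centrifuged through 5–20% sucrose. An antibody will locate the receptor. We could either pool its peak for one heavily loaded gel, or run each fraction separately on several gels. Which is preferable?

Comments: Pooling makes continued attachment a condition of being counted. Where parts differ in how well they cling, the survivors give a skewed picture. Electron microscopy misses large zinc-induced bundles of the protein vimentin, probably because they do not stay on the specimen support during preparation.

Here, pieces that leave the channel would go uncounted, inflating the importance of the remaining regions. The antibody follows only the pieces it recognizes.

Take the second option. Cleaved receptor can keep its normal position while a strongly labeled, 70-kDa membrane fragment lies near the top, among labeled proteins such as the calcium pump. Detergent is the probable cause, and how often this happens is unknown. Amend the protocol as follows.

1. Prepare matched gradients of undigested material and of digests labeled with and without excess ATP.
2. Detect label and protein in every fraction and the pellet.
3. Identify all competable bands by sequencing or mass spectrometry.
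4. Before assigning regions, compare with labeled, purified receptor digested and loaded directly.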